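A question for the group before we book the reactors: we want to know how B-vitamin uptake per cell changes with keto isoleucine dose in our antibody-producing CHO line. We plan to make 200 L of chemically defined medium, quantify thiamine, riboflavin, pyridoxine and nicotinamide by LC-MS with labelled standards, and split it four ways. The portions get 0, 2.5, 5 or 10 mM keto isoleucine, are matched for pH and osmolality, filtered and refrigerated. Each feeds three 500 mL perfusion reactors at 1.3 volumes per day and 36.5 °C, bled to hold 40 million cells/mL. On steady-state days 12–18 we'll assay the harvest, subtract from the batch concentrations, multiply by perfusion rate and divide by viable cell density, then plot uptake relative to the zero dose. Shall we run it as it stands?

Your subtraction measures everything that disappears between the original batch assay and the harvest assay. Cells are one cause, but a vitamin molecule lost in the refrigerator, the feed line or the warm reactor counts as uptake too.

I first wondered whether keto isoleucine could suppress ionisation and mimic loss, but the labelled standards should correct that. The bleed is also fine, provided 1.3 volumes per day is the total outflow, since dissolved vitamins leave in bleed and harvest at essentially the same concentration. Cell density is held constant, and pH and osmolality are matched, so those should not create a dose trend.

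That leaves chemical loss. Riboflavin and pyridoxine are light sensitive, and thiamine can degrade in medium. If those losses were equal across arms, they would distort your ratios but would not create a trend. Can I assume they are equal? You measure the starting concentrations before adding the keto acid, and the four media then age for at least 12 to 18 days before spending an average of about 18 hours at 36.5 °C. Keto isoleucine is an alpha-keto acid, a class that can react with thiamine, take part in flavin photochemistry and scavenge peroxide. At millimolar levels it is in large excess over vitamins that are typically micromolar. It could therefore speed the loss of one vitamin or protect another, in proportion to dose.

I don't know that either effect is large in your medium. But either could give a smooth, reproducible dose response with no change in the cells, and neither triplicate reactors nor normalising to zero dose would expose it. Harvest samples alone would not let you separate the two explanations afterwards.

So I wouldn't run it quite as written. Book the twelve reactors, but assay each medium at the reactor inlet during days 12 to 18 and use those values as the starting concentrations. Alongside, hold cell-free portions of each aged medium under the reactors' temperature, lighting and gassing for about a residence time, and correct for the decay rate at each dose. I'm confident these measurements are needed to call the result uptake, even though the correction may prove small.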